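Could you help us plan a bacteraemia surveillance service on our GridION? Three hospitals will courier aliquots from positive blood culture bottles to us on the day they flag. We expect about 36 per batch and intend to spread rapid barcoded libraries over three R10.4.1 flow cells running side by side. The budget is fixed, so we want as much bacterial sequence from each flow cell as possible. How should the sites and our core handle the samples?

Tell the sites to send 1–1.5 mL of broth without spinning, washing or selectively lysing it. Removing patient cells sounds economical, but microbes usually supply most of the DNA by the time a bottle flags. Your maximum gain is one divided by the microbial fraction, typically about 1.6-fold on any instrument. In exchange, you risk impure DNA that can disable a flow cell and take twelve samples with it.

At the core, extract promptly with QIAamp BiOstic Bacteremia, which includes inhibitor removal. Require an A260/230 of at least 2.2 and an A260/280 of at least 1.8. Give failing extracts a 1.8× AMPure XP cleanup, and withhold those that still miss either mark. Barcode 200 ng each, measured fluorometrically, and load twelve per flow cell. Run without adaptive sampling, then drop reads that map to the human genome.

Support for this across hospitals is limited, so check each site's human fraction first. If it restricts coverage, compare depleted and untreated halves on separate flow cells by microbial bases per hour.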